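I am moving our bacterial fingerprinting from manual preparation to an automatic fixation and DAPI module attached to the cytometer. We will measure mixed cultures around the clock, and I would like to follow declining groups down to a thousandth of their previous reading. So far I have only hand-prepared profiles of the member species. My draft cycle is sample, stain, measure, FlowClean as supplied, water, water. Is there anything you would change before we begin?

I would change both the cleaner strength and your detection goal.

Dilute the FlowClean a hundredfold in ultrapure water, for instance 2.5 mL made up to 250 mL. Wash every surface that contacts sample, including the transfer line, and keep your two ultrapure rinses. As supplied, the cleaner is barely more effective than water at removing bacteria. At that strength, or diluted only tenfold, it can also reshape fingerprints so that a steady community seems to change. Protease and detergent residues are the suspected cause.

Even with the 1% wash, around 1–4% of one sample's concentration turns up in the next. A fall to 0.1% between readings would be hidden, so prepare those samples by hand.

Experience with this wash is limited to a few organisms. For each of yours, put about ten alternating culture and water pairs through the complete cycle, and express each blank's concentration as a percentage of the preceding culture's. Then overlay DAPI versus forward-scatter profiles on your manual ones and on water-washed controls. Accept the wash only if differences stay within replicate variation.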